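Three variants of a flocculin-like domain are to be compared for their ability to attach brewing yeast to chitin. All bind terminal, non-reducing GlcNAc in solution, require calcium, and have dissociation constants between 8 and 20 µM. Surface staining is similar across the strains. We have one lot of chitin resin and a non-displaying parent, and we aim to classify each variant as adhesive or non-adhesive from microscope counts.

No variant will be called non-adhesive from untreated resin alone. All three could fail there simply because reachable chain ends are too sparse to give avidity.

Classification will instead use one shared batch of partially chitinase-digested resin, with every strain also tested on the original material. To prepare it, we will screen an endo- and exochitinase mixture under provisional conditions of 0.1–1 mg/mL, pH 6 and 25 °C for 15, 60 and 240 minutes. Extensive rinsing will remove inhibitory soluble sugars. We will select the least digestion that separates displaying cells from the parent while leaving beads undamaged.

For each combination, we will divide attached cells by attached plus free cells across roughly ten matched fields after washing. An adhesive variant must clearly exceed the parent and respond to GlcNAc competition. Flocs will not qualify, and a separate aliquot will receive 25 mM EDTA to test their calcium dependence.

The rationale rests on just one lectin and resin source. We will therefore report both resin conditions and describe end exposure as an inference.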